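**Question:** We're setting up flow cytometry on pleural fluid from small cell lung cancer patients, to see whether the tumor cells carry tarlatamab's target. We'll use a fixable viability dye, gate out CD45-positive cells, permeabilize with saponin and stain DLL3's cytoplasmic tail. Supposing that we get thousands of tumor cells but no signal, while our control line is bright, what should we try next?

**Best answer:** Your panel has just one way of recognizing the protein, so "changed" and "gone" produce the same readout. Scabies microscopy has a similar weakness, since readers trained on intact mites and eggs can disregard broken ones and call the slide negative.

For you, the unfamiliar form would be DLL3 with a different tail. Tarlatamab binds the extracellular portion, so you might write off cells that it can attack. In tumor cells from blood, altered tail splicing seems able to give negative staining despite a response to the drug. That rests on very little evidence, and in pleural fluid it's just a possibility to check. Your bright line says nothing about the patient's isoforms.

Next, try a validated extracellular-domain antibody on an aliquot without saponin. Also save tumor cells for RNA, and sequence the tail-encoding region in parallel with your control's. Positive surface staining together with altered splicing would argue that the first stain missed its target. Meanwhile, log the sample as "cytoplasmic epitope not detected".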